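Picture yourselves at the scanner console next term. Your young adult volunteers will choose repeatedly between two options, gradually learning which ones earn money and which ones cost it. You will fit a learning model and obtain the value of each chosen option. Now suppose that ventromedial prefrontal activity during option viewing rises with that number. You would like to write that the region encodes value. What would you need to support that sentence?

You would need to have asked people how sure they were. As chosen value rises, so does confidence. In young adults who rate confidence during this kind of monetary learning, the ratings predict ventromedial prefrontal activity better, and fitted value has no clear average effect once they are included.

So collect a rating after every choice, before feedback. Z-score ratings and values within each participant and run, keeping gains and losses together. Attach both to the same option-viewing regressor and switch off serial orthogonalisation, which would hand their shared variance to whichever came first. Inspect collinearity, then fit value with and without confidence in an independent mask. Test both joint coefficients against zero, and their difference with a paired t-test.

Please don't leap to calling this a confidence region, because a rating may just be a better gauge of subjective value. If value drops out and confidence is stronger, say that ratings predict better. If the comparison is inconclusive, get more data. Write "value beyond confidence" only when the value effect survives.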